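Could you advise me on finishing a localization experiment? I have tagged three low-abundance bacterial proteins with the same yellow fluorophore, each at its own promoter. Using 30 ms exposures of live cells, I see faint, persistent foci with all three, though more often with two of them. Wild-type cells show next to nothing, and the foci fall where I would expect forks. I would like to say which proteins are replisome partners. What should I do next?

Hold off on naming partners, because your comparison shows only that the spots depend on having a fluorophore. An unfused one can yield persistent foci in nearly a third of cells while wild type stays almost empty. Experience differs between labs, so test this on your own setup.

1. Build three fluorophore-only strains. This matters most. Remove each target's coding sequence from its fusion, keep the transcription and translation signals, and compare brightness and growth. Do not share one baseline, because background may differ between promoters.

2. Find your sensitivity. Image tagged replisome subunits with known copy numbers, such as DnaX, HolD and single-copy HolA if you use E. coli. The smallest number clearly above background is your limit.

3. Prepare non-replicating samples by washing stationary-phase cells and keeping them in salts. Verify that they do not grow and that your positive controls drop to background. Shifting a temperature-sensitive mutant to 42°C can mislead, as warming reduces foci even with normal replication.

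4. Count stable and transient foci separately, with fixed criteria, in independent experiments. For each protein, compare the stable-focus fraction f with its own control fraction b. If specific and background foci are independent, about (f − b)/(1 − b) of cells have detectable specific foci. Gaps of roughly five points can be ordinary variation.

5. Test the positions against chance, which is window length divided by nucleoid length. Broad midcell and quarter-cell windows will capture most free-fluorophore spots too.

6. Call a protein replication-associated only when it exceeds both its fluorophore-only and non-replicating controls. If the excess remains without replication, nonspecific DNA binding or slow diffusion could explain it, and fork binding is unresolved.

For any protein with no excess, report no detectable binding at your calibrated limit. It might still bind in smaller numbers, briefly, or at a minority of forks.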